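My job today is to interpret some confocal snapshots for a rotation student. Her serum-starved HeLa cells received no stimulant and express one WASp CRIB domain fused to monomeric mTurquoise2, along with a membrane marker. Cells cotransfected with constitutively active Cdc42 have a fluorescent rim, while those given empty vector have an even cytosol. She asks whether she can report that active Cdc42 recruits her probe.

The usual approach is to read membrane enrichment as binding to active GTPase, and its weakness is that some probes reach the membrane because of how they are built. Two WASp CRIB domains joined directly do so in unstimulated cells, even with a weak promoter. With that design I would distrust a rim and try separating the domains with the fluorescent protein, or putting one on dimericTomato.

Her probe has one CRIB on a monomeric tag, so there is no repeat to add avidity. The even signal in the empty-vector cells agrees with that. Although nobody added a stimulant, constitutively active Cdc42 supplies binding sites continuously, and a rim is just what I should expect.

I will go ahead with the ordinary analysis. I will define the membrane from the marker, subtract background, and compare membrane-to-cytosol ratios between the groups at similar probe brightness. She can report recruitment by overexpressed active Cdc42, with those ratios as support, and she needs no new construct to say so.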